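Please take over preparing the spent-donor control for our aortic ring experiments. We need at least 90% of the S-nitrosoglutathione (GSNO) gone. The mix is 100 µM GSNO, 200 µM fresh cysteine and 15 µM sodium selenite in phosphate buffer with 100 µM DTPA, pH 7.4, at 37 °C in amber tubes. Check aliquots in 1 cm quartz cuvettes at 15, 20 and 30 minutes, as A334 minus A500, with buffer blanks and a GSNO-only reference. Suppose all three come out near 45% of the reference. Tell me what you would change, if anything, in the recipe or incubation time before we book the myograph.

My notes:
Three matching readings between 15 and 30 minutes would mean that whatever absorbs has stopped changing, so a longer incubation is unlikely to buy me much. The signal is also small. At roughly 900 per molar per centimetre, the reference reads about 0.09, leaving me just 0.04 absorbance units to explain.

Could DTPA be stalling things? It suppresses copper-catalysed breakdown, but this recipe relies on selenium chemistry, which it should leave alone. Cysteine running out is more credible, because reduced selenium species consume thiol while cycling with oxygen. Cysteine can also accept the nitroso group, giving S-nitrosocysteine, which absorbs in the same place and would still relax a ring. So I can't exclude real leftover donor.

But thiols also reduce selenite to elemental selenium, and that colloid absorbs and scatters much more strongly at 334 than at 500 nm. Subtracting A500 removes only part of its contribution, and neither the buffer blank nor the GSNO reference contains any. To supply the entire residual, 15 µM selenium would need an effective coefficient near 2,700 per molar per centimetre, which is plausible enough that it could account for much of it without obvious cloudiness. A finished reaction could therefore sit at 45%, and adding selenite might push the reading up while exposing the rings to more selenium. A cysteine and selenite blank wouldn't settle this, since the particles may grow differently without GSNO.

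I'll leave the recipe and timing unchanged and run one Saville assay on the 30 minute mixture before booking. That means removing accumulated nitrite with acid sulfamate, then developing Griess colour with and without mercury against GSNO standards. The difference counts both nitrosothiols and cancels the colloid. At 10 µM or less, I book the myograph, and only a higher value justifies reformulating. I think selenium background is more likely than not to be inflating the number, and I'm sure these absorbances alone can't show that the recipe failed.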